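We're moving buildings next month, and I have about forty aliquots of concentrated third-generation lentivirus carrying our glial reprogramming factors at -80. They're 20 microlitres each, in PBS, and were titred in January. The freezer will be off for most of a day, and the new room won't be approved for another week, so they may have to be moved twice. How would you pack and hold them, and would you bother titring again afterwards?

I would move them once, on dry ice, to a running -80 in another lab approved for lentivirus, and leave them there until your room is signed off and your freezer has held temperature for a day or two. A second move does no harm provided they stay frozen. Ask your biosafety officer now to approve the temporary location and transport, especially if public roads are involved.

Put the tubes in a prechilled box, then in a leakproof secondary container with absorbent, and bury that in dry ice inside a labelled, thick-walled polystyrene shipper. About 5 to 10 kg comfortably covers a day. Keep the dry ice outside the sealed container and let the shipper vent, and don't carry it in a closed passenger compartment.

The main risk is handling, since 20 microlitres can thaw within a minute or two. Do the inventory beforehand and transfer the whole box at once. The other is carbon dioxide seeping into the tubes and acidifying the PBS, so seal the box in a gas-barrier bag, such as heat-sealed foil laminate. Afterwards, open the bag and leave the tubes at -80 for a few days before thawing any, so that absorbed gas can escape.

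If no host freezer is available, a week on dry ice is workable in an approved, ventilated room, with a named person topping it up daily. A charged nitrogen dry shipper is better for an unattended hold, if your tubes are rated for it. Avoid -20 or leaving them in the unplugged freezer. If the stock is hard to replace, split it between two boxes.

I wouldn't retitre just for an uneventful move. Include a temperature logger, or a tube of buffer frozen upside down and stored upright to reveal a thaw. If they warmed, spent the week on dry ice, or will be over six to twelve months old when used, titre one aliquot by your January method.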